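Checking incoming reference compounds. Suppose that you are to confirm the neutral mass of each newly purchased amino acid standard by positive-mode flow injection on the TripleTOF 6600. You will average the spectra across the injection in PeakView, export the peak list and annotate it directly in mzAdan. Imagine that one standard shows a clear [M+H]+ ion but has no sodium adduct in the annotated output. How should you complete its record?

Follow the ordinary spectrum check. Missing sodium adducts are a known problem when centroided TripleTOF chromatograms go through XCMS centWave. Its default prefilter discards most adducts and fragments while retaining most protonated ions, and it should be disabled for that work. Your spectrum goes straight from PeakView to mzAdan. It never meets that filter, so no centWave setting can explain the gap.

1. Confirm the averaging window. It should cover the injection plug, because including long stretches of solvent dilutes the compound's signals relative to the background.

2. Look in the averaged spectrum for a peak 21.982 above the protonated ion. This is where the singly charged sodium adduct belongs, and looking there distinguishes an undetected ion from an unannotated one.

3. If the peak is there, find it in the exported list, and review the intensity threshold, mass tolerance and adduct choices used for annotation. A visible ion must be exported and fall within those settings to be assigned. Correct any mismatch and annotate again.

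4. If the peak is absent, record the adduct as not detected. Sodium adduct formation varies with the compound and the sodium available, so absence alone is no reason to reject a standard.

5. Examine the isotope pattern and any other related ions, such as a water loss 18.011 below the protonated ion. These provide support that does not depend on sodium. Compare them with a solvent blank, since flow injection does not separate background ions from the sample.

6. Subtract 1.0073 from the m/z of the protonated ion and compare the result with the expected monoisotopic mass. The purchased compound has a stated formula, so you can test its mass directly.

If the mass is within the laboratory's usual tolerance and the isotope pattern agrees, record the mass as confirmed and move on to the next standard.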